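Detecting a label does not establish that its carrier is still there and whole.

Cells tagged with radioactive metal for PET scanning release it when they die. The metal circulates and lodges in bone, so images exaggerate both how long cells persist in blood and how many reach the skeleton.

Natural killer cells sharing a dish with activated T cells acquire their surface marker, CD3. The marker survives the handover, and standard cytometry mistakes its new bearers for T cells.

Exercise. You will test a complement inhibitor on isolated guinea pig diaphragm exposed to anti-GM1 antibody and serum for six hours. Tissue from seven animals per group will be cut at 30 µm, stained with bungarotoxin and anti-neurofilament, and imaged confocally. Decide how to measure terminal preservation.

Solution. Integrity is being inferred from a sturdy constituent, and such constituents can survive disassembly and overstate what remains. Neurofilament matches the metal or CD3, and the terminal matches the original cell. In mice, this injury can leave stained fragments in place. If guinea pigs are similar, measuring signal will mask protection.

There would be no escaped label to clear away, so examine form. Pilot injured and uninjured tissue to learn whether staining vanishes, in which case signal suffices, or fragments. If it fragments, score at least 100 bungarotoxin-selected endplates per animal blind. Calculate 100 × normal / (normal + fragmented + absent), reserving "normal" for continuous branching.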